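Imaging fluorescent fusions in leaf cells is meant to reveal where chloroplast proteins live. According to my reading, a dark incubation can leave one floating inside the organelle, short of its membrane, probably because insertion relies on a gradient built in light. More generally, an assay can report on transport when I think it reports on the cargo.

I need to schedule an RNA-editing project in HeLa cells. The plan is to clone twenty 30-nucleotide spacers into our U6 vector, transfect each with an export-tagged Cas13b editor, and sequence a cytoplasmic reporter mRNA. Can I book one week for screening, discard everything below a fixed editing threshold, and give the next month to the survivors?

That threshold assumes all the working parts reach the target's compartment. When one is held elsewhere, good candidates score as poor ones. For the chloroplast protein, read my guides: U6 leaves them mainly nuclear, and exporting the editor doesn't cure that. I could throw out useful spacers and spend a month on an unnecessarily weak system.

The plant fix is a change of incubation, but mine is cloning, so it goes first on the calendar. Guides from a modified U1 cassette are capped and exported, and can give around threefold more reporter editing. I'll assemble about 400 bp of U1 promoter, a starting adenosine, spacer then repeat, the native downstream stretch and the 3′ box, without stem-loop 4 or the Sm site. I'll compare a few spacers against their U6 versions, then set the threshold and book the screen.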